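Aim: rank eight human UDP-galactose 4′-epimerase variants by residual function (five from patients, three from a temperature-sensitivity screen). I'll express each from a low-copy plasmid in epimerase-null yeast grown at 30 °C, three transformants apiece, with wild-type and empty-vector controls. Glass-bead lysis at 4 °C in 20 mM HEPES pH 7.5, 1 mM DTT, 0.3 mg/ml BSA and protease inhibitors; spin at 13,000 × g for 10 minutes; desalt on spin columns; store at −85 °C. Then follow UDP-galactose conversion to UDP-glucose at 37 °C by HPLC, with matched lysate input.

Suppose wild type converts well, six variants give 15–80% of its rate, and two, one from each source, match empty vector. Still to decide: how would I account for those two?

The assay measures activity that survives extraction and then operates at 37 °C. Good wild-type conversion shows that the procedure suits a stable enzyme, but two features could selectively eliminate a fragile variant.

The first is cofactor loss. The epimerase requires bound NAD+, yet none is listed in the lysis buffer or assay, and desalting removes the free pool. Wild type evidently retains enough to work. A variant with weaker binding could be occupied in the cell, where NAD+ is roughly millimolar, but lose it during desalting and dilution. The resulting apoenzyme would be inactive and potentially more vulnerable to freezing. This could account for a complete loss of signal.

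The second is temperature. The proteins fold at 30 °C but are assayed at 37 °C. A variant recovered as temperature-sensitive presumably works under permissive conditions, so its inactivity here points strongly to heat or handling. Patient variants can also be thermolabile, and complete loss of this enzyme is thought incompatible with human life, although a null allele could be carried opposite a partly functional one.

Poor expression or loss into the pellet is a further possibility, since matching total lysate does not match soluble epimerase. Immunoblotting whole cells, supernatant and pellet would resolve that.

The two should be reported as having no detectable activity under these conditions and left unranked for now. The screen variant is probably a conditionally functional enzyme, while the patient variant cannot be classified without further testing. Growth on galactose at 30 and 37 °C, against empty vector, would show whether each works in living yeast. Fresh, unfrozen lysates should then be prepared and assayed with and without NAD+ throughout, at both assay temperatures. Rescue by cofactor or cooling would identify the defect, whereas failure everywhere despite soluble protein would support a true catalytic null. The other six merit the same comparison, since their order may also shift.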